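I could easily have read "absent from deer hides" as "absent from deer". But skinning sorts the nodules of two parasitic worms: Onchocerca jakutensis comes off with the hide, while O. flexuosa mostly stays over the back muscles and is overlooked.

My other reading was on amyloid in mouse brain extracts. A line with loose plaques can rank highest after a moderate spin and lowest after ultracentrifugation, probably because only the harder spin removes plaque fragments. In both cases, the answer depends on which portion someone kept.

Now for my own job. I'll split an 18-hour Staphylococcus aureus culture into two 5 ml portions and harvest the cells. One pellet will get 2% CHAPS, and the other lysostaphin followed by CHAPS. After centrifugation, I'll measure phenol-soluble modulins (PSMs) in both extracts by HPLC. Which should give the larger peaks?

I too am keeping just one portion, so whatever travels with the solids will vanish from my result. My debris is the unsearched carcass, or the ultracentrifuge pellet. If PSMs adsorb to proteins or lipids freed by digestion, opening the cells could lower the reading while persuading me that I had captured everything.

The analogies can't tell me whether that loss outweighs any gain from inside. It is a particular fact, known from one strain and still unexplained, that the lysate yields less than the intact-cell wash. So I expect larger peaks without lysostaphin, by a margin I must measure. I'll take the undigested portion as my surface measurement and re-extract the lysate's debris with 6 M guanidine hydrochloride to look for missing peptide. I won't call the lysate "total" or subtract the wash from it.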